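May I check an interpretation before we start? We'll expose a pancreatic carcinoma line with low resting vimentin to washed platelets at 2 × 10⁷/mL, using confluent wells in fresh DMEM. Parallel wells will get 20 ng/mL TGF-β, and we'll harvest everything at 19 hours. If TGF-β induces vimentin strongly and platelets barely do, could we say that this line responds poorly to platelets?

Not from that comparison alone, and the reason lies in how the two stimuli are delivered. One arrives ready to work, while the other must stay in reserve until it meets the target. A ready-made positive control cannot reveal whether the second kind has been tripped too soon and lost its force.

TGF-β would show that your cells can induce vimentin. The platelets, though, must cross medium containing about 1.8 mM calcium, where they probably undergo some nonspecific activation. You could be blaming the cells for a shortfall caused by the medium.

Calcium can mask platelet-induced expression, so titrate EGTA before making that claim. Add it immediately ahead of the platelets at 0, 1, 1.5, 2, 2.5 and 3.5 mM, repeating your buffer and TGF-β wells at every dose. Don't substitute one generous dose: about 2 mM can enhance induction, but over 3 mM can leave almost none. These values come from very limited testing. If a dose reveals strong platelet induction without changing attachment or either control, report the line as responsive under those conditions.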